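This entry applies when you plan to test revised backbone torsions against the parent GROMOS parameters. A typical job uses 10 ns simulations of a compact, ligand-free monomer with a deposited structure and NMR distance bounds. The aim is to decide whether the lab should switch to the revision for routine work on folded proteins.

1. Select about five proteins with different folds. Protein choice shifts the scores more than these related parameters do.
2. Run three replicates per protein and parameter set under identical conditions, since starting velocities also outweigh the force field.
3. Tabulate paired differences in RMSD, hydrogen bonds, surface area, secondary structure and NOE violations. Improving one often costs you another, and average NOE differences lie within noise.
4. If proteins disagree, try a bigger set, which might clarify the preference. Use a mixed-effects model with force field fixed and protein and nested replicate random, because runs of the same protein are related observations.
5. Compute NOE distances as ⟨r^−3⟩^(−1/3), with r the interproton distance, both per run and over the combined frames. Individual scores exaggerate violations when runs explore different conformations.
6. Examine any residue dominating the worst violations. Apparently exchanged ring hydrogens are likely misassigned. Report original and ambiguous, pseudoatom-corrected scores for both parameter sets. Verify any assignment that decides the outcome, as looser bounds can conceal a misoriented ring.
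7. Switch provisionally if the advantage holds across proteins and metrics. Otherwise, report the effect sizes and declare no winner.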